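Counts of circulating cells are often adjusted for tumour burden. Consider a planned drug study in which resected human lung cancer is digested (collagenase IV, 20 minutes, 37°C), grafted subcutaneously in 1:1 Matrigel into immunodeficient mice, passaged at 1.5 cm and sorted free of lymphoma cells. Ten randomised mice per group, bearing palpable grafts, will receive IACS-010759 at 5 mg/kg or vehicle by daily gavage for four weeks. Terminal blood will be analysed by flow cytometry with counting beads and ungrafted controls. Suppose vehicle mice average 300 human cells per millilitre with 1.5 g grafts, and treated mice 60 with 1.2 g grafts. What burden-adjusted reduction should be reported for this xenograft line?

Before dividing, I want to know that the human cells in the blood are carcinoma cells. Patient grafts in immunodeficient mice can be overtaken by human lymphoid growths, which would circulate readily and carry human markers. Here, though, the material has been passaged and sorted free of lymphoma cells, so I have little reason to think these dominate the counts.

I also wonder whether 60 cells per millilitre is measurable. A terminal bleed of roughly 0.5 to 1 mL would contain 30 to 60 cells in a treated mouse, against 150 to 300 with vehicle. Counting noise of roughly 13 to 18% per treated animal is small beside a fivefold difference. The beads establish the volume analysed, and ungrafted mice reveal the background. Any shared background left unsubtracted would make the reduction look slightly smaller.

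Finally, shedding need not be proportional to mass, since larger grafts may contain more necrosis. But these masses differ by only 20%. Scaling by surface area would give about a 77% reduction, and making no adjustment would give 80%, so the choice hardly matters.

That leaves me with 300 divided by 1.5, or 200 cells per millilitre per gram, for vehicle, and 60 divided by 1.2, or 50, for IACS-010759. I would report a 75% reduction, or fourfold fewer circulating tumour cells per gram of graft, in this xenograft line, using each mouse's own count and graft weight for the final estimate.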